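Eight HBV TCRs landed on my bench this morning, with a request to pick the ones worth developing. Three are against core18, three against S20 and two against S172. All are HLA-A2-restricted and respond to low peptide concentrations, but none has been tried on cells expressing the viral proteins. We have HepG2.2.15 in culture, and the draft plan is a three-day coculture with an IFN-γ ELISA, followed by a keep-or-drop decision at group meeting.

The S172 pair catches my eye. Such TCRs can miss HepG2.2.15 while recognizing other envelope-expressing cells, and good core18 or S20 responses wouldn't warn me. Low envelope plus modest avidity may explain this, possibly with a contribution from cell background. The evidence covers very few receptors.

So the first plate gets S-transfected HLA-A2 HeLa and envelope-rich HepG2-SML beside HepG2.2.15, plus antigen-negative cells of both backgrounds. I'll run TCR-positive effectors at 1:1 through 1:50, reading hepatoma wells at 72 hours. I need viability too, as SML killing may come with little IFN-γ.

A blank result justifies dropping a receptor only if that target specifically activates another against the same epitope. Reacting to antigen-negative cells also means rejection. I'll rank within epitopes, adding CD4 cell function, and confirm finalists on infected HLA-A2 HepaRG for about two days without hydrocortisone.

Should the lines disagree, I can look for the cause by varying S within one background, then matching S and HLA across both.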